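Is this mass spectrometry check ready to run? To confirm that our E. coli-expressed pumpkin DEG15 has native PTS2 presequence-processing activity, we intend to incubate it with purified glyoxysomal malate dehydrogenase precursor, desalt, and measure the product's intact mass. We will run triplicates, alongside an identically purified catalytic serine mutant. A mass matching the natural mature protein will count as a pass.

Many readers will ask about contaminating bacterial proteases, but your identically purified mutant covers those. What concerns me is inferring an enzyme's selectivity from the position of a single cut. When one stretch of a molecule is especially fragile, quite different agents break it there, and measuring the fragment more precisely cannot tell them apart.

This precursor has that property: even an unrelated cysteine endopeptidase cuts its junction correctly. Bacterial DEG15 can also mature it while behaving only as a general protease. Whether the pumpkin enzyme does so needs testing, but a perfect mass and a blank mutant control could pass a nonspecific preparation.

So change the plan, because cleavage of this substrate in vitro cannot establish native PTS2 processing. Add thiolase and glyoxysomal citrate synthase precursors, incubating with fresh enzyme at 30°C for three hours and overnight. Compare 2 mM calcium plus calmodulin against 2.5 mM EDTA/EGTA, and be prepared for failure in both. These conditions aren't proven to support native activity, so include plant-derived dimer if you can. Record a pass only when both added precursors give mature products that are missing from the mutant and buffer controls.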